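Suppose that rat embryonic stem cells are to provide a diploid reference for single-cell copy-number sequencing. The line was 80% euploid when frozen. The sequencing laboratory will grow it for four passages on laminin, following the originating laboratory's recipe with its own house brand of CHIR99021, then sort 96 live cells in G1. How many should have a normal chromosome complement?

Multiplying gives about 77, but assumes that a recipe stays the same when an ingredient is bought elsewhere. Each manufacturing process leaves its own traces, whose effects are easily assigned to the sample. Sugar analysts encounter this when a fucose-cleaving enzyme appears to find fucose in chains that have none, probably because a second enzyme contaminates it.

Here the bought-in preparation is the inhibitor. If it affects chromosomes, 77 will be too optimistic, and real losses may be dismissed as sequencing dropout. Sorting live cells gives no protection.

These cells can indeed become aneuploid at twice the rate or more after about three passages with a different supplier's CHIR99021, despite comparable purity and no obvious change in growth or death. The cause is unproven and this brand may be harmless, but fewer than half the sorted cells could be normal. Ask the originating laboratory for some of its compound, and culture one divided vial in both products for four passages, leaving the others frozen. Score about 55 G-banded metaphases per culture. Use the house brand only if a meaningful drop is excluded, and multiply 96 by the newly measured euploid fraction.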